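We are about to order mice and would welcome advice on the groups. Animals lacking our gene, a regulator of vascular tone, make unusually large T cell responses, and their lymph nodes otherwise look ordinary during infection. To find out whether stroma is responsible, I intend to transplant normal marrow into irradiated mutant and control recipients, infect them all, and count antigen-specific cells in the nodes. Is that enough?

Order enough to leave some of each recipient type uninfected, and run unirradiated mutants and controls, infected and uninfected, alongside them. If affordable, give both hosts mutant marrow too. Mutant-into-mutant animals show whether your phenotype survives the procedure.

The ordinary nodes of your intact mutants cannot vouch for the chimeras. With iNOS, host deficiency plus irradiation can stop inflamed nodes from retaining circulating lymphocytes, turning an enhanced response into an apparently weak one. Support for this is slim, and for your gene it is only a possibility to test.

Harvest a fixed set of nodes before effector exit, with blood and spleen later. Your first calculation should be fold swelling for every group: exp(mean ln count in infected mice minus mean ln count in uninfected mice). Do this for all cells and for bystanders, and obtain confidence intervals for the group-by-infection interaction.

Only comparable swelling lets you treat specific counts as expansion. Should mutant recipients alone stay around onefold, the question remains open, and stromal deletion without irradiation is a sensible next experiment.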